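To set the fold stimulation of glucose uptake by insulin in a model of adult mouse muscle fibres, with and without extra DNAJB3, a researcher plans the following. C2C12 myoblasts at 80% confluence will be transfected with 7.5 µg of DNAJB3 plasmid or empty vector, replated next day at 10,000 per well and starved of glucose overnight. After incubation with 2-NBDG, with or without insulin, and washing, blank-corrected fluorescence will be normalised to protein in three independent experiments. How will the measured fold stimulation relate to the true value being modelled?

The measured fold stimulation will very probably underestimate the value in adult fibres, and may be barely above one in both groups.

The main reason is that the cells are never differentiated. Adult fibres respond to insulin by moving a large store of GLUT4 to their surface, often raising uptake severalfold. C2C12 myoblasts contain little GLUT4 and rely largely on GLUT1, so insulin adds little to a substantial basal uptake. Overnight glucose starvation tends to raise that baseline further, and 2-NBDG can also enter by routes independent of glucose transporters. Both compress the ratio, and neither blank correction nor normalising to protein restores it.

Using the same cells in both groups does not rescue the DNAJB3 comparison, because any effect that depends on GLUT4 could be missed or understated.

The parameter should be set using radiolabelled 2-deoxyglucose uptake in isolated adult muscles or fibres, with and without extra DNAJB3. Differentiated myotubes would be a better screening system than myoblasts, but they also respond more weakly than adult muscle.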